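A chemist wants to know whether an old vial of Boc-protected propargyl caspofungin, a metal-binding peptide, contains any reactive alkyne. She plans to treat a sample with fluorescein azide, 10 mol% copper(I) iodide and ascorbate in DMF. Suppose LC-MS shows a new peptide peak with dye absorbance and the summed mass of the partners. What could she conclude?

A scarce catalyst here meets an abundant molecule that can bind it, an arrangement that can stall a reaction. Despite Boc protection, caspofungin can give no click product, probably because its other groups sequester copper. Results vary between laboratories, but preparative work should include a ligand such as 2,2′-bipyridine from the start.

For that effect to mislead her, however, her conclusion would have to rest on missing product. Trapped copper can reduce the yield, but cannot create a conjugate. She asks only whether any alkyne is present, and the peak says yes.

She can run the test as planned, check the mass and absorbance as usual, and conclude that the vial contains reactive alkyne.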